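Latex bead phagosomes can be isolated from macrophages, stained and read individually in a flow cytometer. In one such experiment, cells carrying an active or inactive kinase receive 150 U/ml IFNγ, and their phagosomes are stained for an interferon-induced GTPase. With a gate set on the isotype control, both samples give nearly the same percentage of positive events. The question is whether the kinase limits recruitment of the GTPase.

Consider a simple model. Interferon dose d produces T(d) target molecules, of which the kinase can disable at most K. If loading is proportional to the remainder, then for T above K:

Fractional reduction = 1 − (T − K)/T = K/T.

Thus a kinase that halves loading at T = 2K removes only 1% at T = 100K. The gate then discards more information, because an event falling from ten times the cutoff to twice the cutoff stays positive.

It follows that you must lower T and retain intensity. Titrate IFNγ from 0.1 to 150 U/ml, with an untreated control. Compare active kinase, inactive kinase and empty vector at the lowest reliable dose, along the rising curve and at 150 U/ml, confirming similar GTPase expression. Gate on bead scatter, fix detector settings within the linear range and subtract background. Calculate 1 − (mean active intensity / mean control intensity) per dose, with confidence intervals across experiments.

Limited kinase capacity is an unproven assumption. Check its prediction that the reduction shrinks as induction rises.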